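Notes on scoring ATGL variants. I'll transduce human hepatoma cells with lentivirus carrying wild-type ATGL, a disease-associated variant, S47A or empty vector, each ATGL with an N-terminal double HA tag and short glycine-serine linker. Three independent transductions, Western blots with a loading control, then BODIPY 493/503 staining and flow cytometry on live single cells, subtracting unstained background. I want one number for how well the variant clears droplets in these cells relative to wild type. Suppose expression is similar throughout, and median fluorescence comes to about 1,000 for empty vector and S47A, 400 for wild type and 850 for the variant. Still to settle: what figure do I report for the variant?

Let's imagine our number proves wrong despite good blots and a clean S47A control. What could we have missed? One candidate is the tag, since every ATGL construct carries it. It would have to impair the variant selectively to distort the ratio. But it is small, flexibly linked and far from the C-terminal droplet-targeting region, and tagged wild type clearly works, so that seems unlikely.

We could also have wild type running out of droplets to clear, which would flatter the variant. That could matter considerably for an enzyme rate, but we are asking about clearance in these cells at matched expression, so the comparison holds.

Then we have BODIPY staining of other membranes, which unstained subtraction leaves behind. That should be similar across samples and cancels when we take differences. S47A matching empty vector gives us a sound zero and shows that the wild-type drop requires catalysis.

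So wild type removes 1,000 − 400 = 600 units, and the variant removes 1,000 − 850 = 150. We report 150/600, or about 25% of wild-type droplet clearance, calculated within each transduction and then averaged. That is a substantial partial loss of function in this cellular assay.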